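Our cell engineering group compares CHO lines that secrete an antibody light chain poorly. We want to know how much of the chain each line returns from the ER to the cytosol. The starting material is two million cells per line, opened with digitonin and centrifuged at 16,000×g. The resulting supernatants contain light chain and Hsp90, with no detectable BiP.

1. Titrate digitonin for CHO cells, starting at 0.01%, so that Hsp90 escapes and BiP stays behind.
2. Keep the first pellet and a supernatant aliquot. This supernatant sets only an upper limit on free chain extracted, because it retains transport vesicles that BiP can miss.
3. **Centrifuge the remainder at 100,000×g for 30 minutes at 4°C.** This essential step removes vesicles, whose cargo could explain little or all of the band.
4. Blot all fractions. ERGIC-53, a vesicle marker, must be absent from the final supernatant, as must PDI and BiP.
5. Digest both supernatants with 0.3 mg/ml trypsin for one hour at 4°C. Enclosed chain survives without detergent. Include a Triton X-100 tube, because a tightly folded chain might also resist digestion.
6. Using equal cell equivalents, divide the final supernatant signal by the sum of that signal and both pellets. This gives the soluble cytosolic fraction, excluding aggregates and membrane-bound chain.
7. Check signal peptide cleavage, since chain that never entered the ER is also cytosolic.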